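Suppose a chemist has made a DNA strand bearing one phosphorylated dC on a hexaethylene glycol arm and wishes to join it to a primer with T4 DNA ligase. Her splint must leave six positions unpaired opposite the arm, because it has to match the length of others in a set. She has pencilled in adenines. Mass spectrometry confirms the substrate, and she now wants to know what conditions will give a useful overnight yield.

Her choice of spacer base matters more than any adjustment to the incubation. A flexible arm typically spans 0.79 times its extended length, or about 19 Å for hexaethylene glycol. A stack of n bases spans d = √[(3.3m)² + (20 sin(17.3° × m))²] ångströms, where m = n + 1. Two bases, at 18.6 Å, would be ideal. Six require about 29 Å, more than even the fully stretched arm can supply.

An overlong spacer must therefore loop out. Adenines resist this because they stack well, and most of her substrate would remain unjoined by morning. She should use six thymidines, which should convert most of it in about 20 hours. Looping is deduced from yields and geometry, so running both splints together is a sensible check.

The reaction should contain 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and primer, and no more than 33 µM ATP, at 20°C. She should follow substrate, adenylate and product on a denaturing gel, alongside a mismatched control. Eight thymidines would be too many even for this remedy.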